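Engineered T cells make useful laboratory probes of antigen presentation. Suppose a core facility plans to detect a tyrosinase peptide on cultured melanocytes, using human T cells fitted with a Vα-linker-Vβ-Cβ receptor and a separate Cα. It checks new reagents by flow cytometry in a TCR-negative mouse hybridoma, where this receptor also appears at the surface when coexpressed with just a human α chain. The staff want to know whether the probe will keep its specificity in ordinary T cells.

A pairing assay is informative only if it includes the competitors found in the destination cell. In a T cell, β chains capture α, while the supplied Cα competes for the single-chain receptor. With neither present, nearly any α rescues surface expression.

To restore competition, add a full-length, nonparental β of another Vβ family and stain for the receptor's own Vβ. Subtract the receptor-only background, then divide by the background-subtracted signal from receptor plus Cα. Lower values are better, although this index is unvalidated. Test several human α chains, since mouse ones exaggerate pairing with mouse Cβ. Check also that multimer binding stays strong with α, β and Cα together.

Specificity is threatened when an outside Vα displaces the built-in one. To detect this, silence the receptor with a CDR3α point mutation that preserves expression with Cα, then supply intact parental α. Restored binding demonstrates replacement, because merely borrowing a constant domain cannot repair the binding site.

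Only mispairing that withstands competition argues against the probe. The evidence for this approach is limited, so confirm the outcome in primary T cells.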